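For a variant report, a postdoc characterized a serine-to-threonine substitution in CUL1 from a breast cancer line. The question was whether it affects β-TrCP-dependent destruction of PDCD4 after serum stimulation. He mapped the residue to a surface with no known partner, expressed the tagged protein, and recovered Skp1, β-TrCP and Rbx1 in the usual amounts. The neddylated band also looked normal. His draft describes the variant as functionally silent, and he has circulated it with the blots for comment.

The blots establish that the complex forms, but the conclusion concerns PDCD4, which none of them measures. A conservative change outside known interfaces can pass all these tests and still leave little or no degradation, apparently because the adaptor captures substrate poorly. The second and third experiments below matter most for closing that gap.

First, measure function in serum-stimulated cells given empty vector, wild-type CUL1 or the variant, with cullin and β-TrCP expression matched. Titrate to a dose at which wild type clearly lowers PDCD4 without saturating the effect. Using normalized PDCD4, divide the drop from vector to variant by the drop from vector to wild type. A value near one is normal, and a value near zero is inactive.

Second, pull down β-TrCP under the same three conditions and quantify PDCD4 relative to recovered β-TrCP. Treat briefly with a proteasome inhibitor beforehand and check that inputs match. A failing ligase leaves extra PDCD4, which can make weak binding look healthy.

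Third, return to the breast cancer line, alongside several lines with wild-type CUL1. Separately deplete CUL1, deplete both β-TrCP paralogs, and inhibit S6K1, which primes the degron. PDCD4 should accumulate wherever the pathway operates. If it does not in the variant line despite effective treatment, the pathway is probably inactive already, and the adaptor and degron should be sequenced too.

Finally, tie any difference to turnover with half-life, ubiquitination and mRNA measurements, including degron-mutant PDCD4 as a negative control, and attempt rescue with wild-type CUL1. Should binding be normal while degradation fails, investigate ubiquitin transfer.

This concern rests on little evidence, from another cullin, and its structural basis is unknown. The variant may be harmless, but for now the draft should say only that it assembles normally.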